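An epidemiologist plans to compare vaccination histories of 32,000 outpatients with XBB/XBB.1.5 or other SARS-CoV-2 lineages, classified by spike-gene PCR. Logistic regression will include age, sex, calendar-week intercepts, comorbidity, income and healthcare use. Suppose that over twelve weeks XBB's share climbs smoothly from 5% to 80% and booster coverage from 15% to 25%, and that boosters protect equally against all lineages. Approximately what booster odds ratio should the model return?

Suppose we ended up with a convincing booster association, despite equal protection and good model diagnostics. Working backwards, we would look at what weekly intercepts cannot see, which is drift within each week. Patients tested late in a week are slightly more likely both to be boosted and to have XBB.

Let's size that. Going from 5% to 80% moves XBB's log odds by about 4.3, or 0.36 per week. Booster log odds move by about 0.64, or 0.053 per week. The spurious log odds ratio is roughly the product of those slopes and the variance of time within a week, which is one twelfth. We get 0.0016, or an odds ratio of 1.002. Ignoring time altogether would give roughly 1.2, so the weekly terms remove about 99% of the bias. The remainder would need to be thirty times larger just to reach 1.05.

Could studying only infected people create an association? With equal protection, boosting reduces the risk of both lineage groups by the same factor, which cancels from their ratio.

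We should therefore get a booster odds ratio of approximately 1.0, reflecting equal protection against the lineages, however strong that protection is.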